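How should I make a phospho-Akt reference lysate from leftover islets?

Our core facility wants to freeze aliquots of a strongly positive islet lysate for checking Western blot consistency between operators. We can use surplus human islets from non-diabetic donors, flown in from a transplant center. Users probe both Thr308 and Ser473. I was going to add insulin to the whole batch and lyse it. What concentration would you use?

Damp mTOR while you stimulate, for instance with MSDC-0160 plus 100 ng/mL IGF-1 for 90 minutes at 37°C. Otherwise you risk banking a box of near-baseline lysate. Even healthy donors' islets frequently arrive unresponsive to insulin and IGF-1, in part because persistent mTOR/S6K1 feedback disables IRS proteins. That happens past the receptor, so piling on insulin may not help.

Run a pilot before committing the batch, since the evidence is modest and other labs report mixed outcomes. Let the islets recover overnight in CMRL-1066 (10% serum, about 5 mM glucose), and use 150 per 1 mL well. Compare vehicle, each agent separately, and IGF-1 combined with 10, 20 or 50 µM MSDC-0160. Include a quick IGF-1 pulse on starved islets too, because if that works consistently you can skip the drug.

Rinse cold, sonicate with phosphatase and protease inhibitors, and calculate phospho/total Akt as a fold of vehicle. Scale up the lowest dose that clearly lifts both sites above IGF-1 alone. Phospho-S6/total S6 should fall, and if it doesn't, adjust the dose.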